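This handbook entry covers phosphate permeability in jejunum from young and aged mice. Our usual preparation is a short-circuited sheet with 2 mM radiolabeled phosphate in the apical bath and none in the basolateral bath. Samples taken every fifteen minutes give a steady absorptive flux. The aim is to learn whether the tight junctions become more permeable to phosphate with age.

Most people first divide absorptive flux, Jab, by concentration, reasoning that NaPi-IIb is scarce and saturated. However, a carrier at its ceiling can still move more phosphate than diffusion does.

1. Mount an adjacent sheet with 2 mM labeled phosphate basolaterally and none apically. This gives Jba, which should match Jab if transport is passive.
2. Calculate Jab/Jba with a confidence interval for each age group, because clamping and steady accumulation do not exclude active transport.
3. If Jab is larger, report Jab − Jba as active flux and Jba/C as passive permeability, where C is donor concentration. Otherwise, a change in carrier activity could pass for a change in the junctions.
4. Check symmetry again near 70 mM, where diffusion should dominate. Use pH 6 Ringer throughout to limit precipitation. Evidence for this concentration is thin, and it does not represent normal luminal conditions.
5. Inspect tissue edges, since damage, like secretion, inflates Jba.
6. Label any run lacking Jba as apparent total permeability, because its routes remain unresolved.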